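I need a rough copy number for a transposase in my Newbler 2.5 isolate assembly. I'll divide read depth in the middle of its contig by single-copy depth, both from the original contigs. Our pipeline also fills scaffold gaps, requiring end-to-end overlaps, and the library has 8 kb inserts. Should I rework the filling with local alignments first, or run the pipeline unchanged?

Strict acceptance rules do cause undercounts when you count what passes. Water labs, for example, miss real Legionella isolates that inexplicably fail the standard confirmation tests. Your filler may well lose true cases too: a collapsed repeat often ends in sequence from one locus, so its overlaps elsewhere fall short of the tip. Counting filled gaps could therefore give too few copies.

Your number, though, comes from depth on the original contigs. Reads from the collapsed copies pile up there whether or not any gap is later filled, so no rejected join can alter the ratio. Run the pipeline unchanged and report the ratio as approximate copy number.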